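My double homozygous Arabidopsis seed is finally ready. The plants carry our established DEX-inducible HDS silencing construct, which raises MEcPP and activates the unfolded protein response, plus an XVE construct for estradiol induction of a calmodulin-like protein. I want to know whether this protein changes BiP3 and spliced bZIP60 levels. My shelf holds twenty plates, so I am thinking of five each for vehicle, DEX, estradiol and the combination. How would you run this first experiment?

Sow half of those plates with the parental silencing line, and put DEX on all twenty. β-Estradiol can dampen both of your markers in MEcPP-accumulating plants that have no XVE construct. With only the double line, that would look like relief by your protein, or could cancel a real enhancement. Knockdown, MEcPP and protein induction could all look perfect. Since DEX induction is established, the parent given both inducers is worth more than either unstressed baseline.

| Group | Line | Treatment |
|---|---|---|
| 1 | Parent | DEX + estradiol's vehicle |
| 2 | Parent | DEX + estradiol |
| 3 | Double line | DEX + estradiol's vehicle |
| 4 | Double line | DEX + estradiol |

If you have empty-vector XVE plants in the silencing background, use them for groups 1 and 2 to cover XVE activity too.

First, identify the mildest, shortest estradiol treatment that consistently gives you protein. Germinate without estradiol, which can stunt either line, and then treat all groups on one schedule with identical doses and solvent levels. At harvest, check that HDS knockdown is comparable.

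Next, compute y = Ct(reference) − Ct(marker) per plate and take the group means. The quantity y2 − y1 tells you what estradiol does alone. Your protein's contribution, in log2 units, is (y4 − y3) − (y2 − y1). Run a two-way ANOVA and give the genotype × estradiol interaction with its confidence interval. Matching drops implicate estradiol, while a difference between groups 1 and 3 suggests leakiness or an insertion effect.

Rely on your own estimate of the suppression, because it is sparsely documented and its dose dependence is unknown. Should it nearly wipe out the response, or should you need prolonged induction, switch to independent constitutive lines compared with the parent.

Finally, add vehicle-only and estradiol-only plates when the shelf frees up. Until then, you cannot quantify induction over baseline or the protein's effect without stress.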